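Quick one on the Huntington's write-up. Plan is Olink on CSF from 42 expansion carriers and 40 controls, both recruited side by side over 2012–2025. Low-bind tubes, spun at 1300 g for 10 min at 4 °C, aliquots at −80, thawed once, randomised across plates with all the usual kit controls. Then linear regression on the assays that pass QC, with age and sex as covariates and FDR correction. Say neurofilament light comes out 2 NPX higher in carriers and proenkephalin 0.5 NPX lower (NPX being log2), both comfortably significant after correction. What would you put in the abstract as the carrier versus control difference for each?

Since NPX is log2, I get a ratio of 4 from a difference of +2, and about 0.71 from −0.5. Before writing those down, I wonder about the thirteen years of collection, because some proteins drift in the freezer.

To create a group difference, though, storage time would have to differ between carriers and controls, and these were recruited side by side and handled alike. Even if their average storage times differed by a year or two, proenkephalin would need to drift by roughly 0.25 to 0.5 NPX annually to explain its result. That would mean about a tenfold or greater change across the archive, which I find implausible for aliquots held at −80 °C and thawed once. Neurofilament light is notably stable and would need four times that rate of drift. Storage may add some scatter, but I don't see it changing either conclusion. Both directions also fit the biology, with axonal injury releasing neurofilament light and loss or dysfunction of striatal enkephalin neurons lowering proenkephalin.

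I'd write: "After adjustment for age and sex, CSF neurofilament light was approximately fourfold as high in expansion carriers as in controls (+2.0 NPX, log2 scale), while proenkephalin was approximately 29% lower (−0.5 NPX; ratio 0.71), both significant after FDR correction." I'd add the adjusted P values and confidence intervals, converting each limit by raising 2 to that power, and describe the ratios as relative levels measured by Olink.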